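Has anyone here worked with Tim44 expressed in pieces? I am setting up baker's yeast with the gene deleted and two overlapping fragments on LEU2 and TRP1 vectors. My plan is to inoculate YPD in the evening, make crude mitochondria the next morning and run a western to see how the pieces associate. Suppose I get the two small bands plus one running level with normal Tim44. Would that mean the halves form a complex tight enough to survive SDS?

I would first read that band as ordinary full-length Tim44. It can come back in this kind of strain after a single night in YPD. The cells need the protein's activity, and they will live happily on an intact version, so their survival is no assurance that they contain only halves.

The plasmids may recombine across their shared stretch, or a few cells already carrying the whole gene may outgrow the slow split strain. Your western would not tell those apart.

Go back to your stock and verify colonies on plates lacking leucine and tryptophan. Leave both amino acids out of every subsequent culture, including the one you start the evening before the prep. Use glucose, grow at 30°C and collect in log phase, since mitochondria obtained that way show no detectable intact protein.

Load each prep next to a full-length sample and use antibodies that see both pieces as well as the whole protein. Throw out any prep with the upper band, and test association by co-immunoprecipitation from the clean ones.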